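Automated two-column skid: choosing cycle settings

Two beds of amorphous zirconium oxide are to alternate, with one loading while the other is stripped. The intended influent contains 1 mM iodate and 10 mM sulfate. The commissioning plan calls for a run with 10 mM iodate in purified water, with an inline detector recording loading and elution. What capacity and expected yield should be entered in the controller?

Risk: In small columns, that commissioning solution overstates capacity for this influent about tenfold and leaves 10–20% unstripped, while the sulfate mixture usually strips fully. Expect early breakthrough if the skid uses those settings.

Action: Saturate fresh beds with the actual influent, rinse, and strip with 0.1 M NaOH. Calculate bound iodate as input minus effluent and rinse losses, and yield as stripped over bound. Wash, regenerate with 0.1 M HCl to matching inlet and outlet pH, and rinse. Run about four cycles, logging the first separately because it can underperform. Program the controller from the later cycles.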